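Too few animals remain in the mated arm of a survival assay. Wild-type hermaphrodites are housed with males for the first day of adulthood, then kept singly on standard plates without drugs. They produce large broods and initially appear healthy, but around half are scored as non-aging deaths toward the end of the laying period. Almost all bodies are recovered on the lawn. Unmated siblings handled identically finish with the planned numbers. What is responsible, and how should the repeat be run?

The likeliest cause is internal hatching, or bagging. Unmated hermaphrodites run out of sperm after about five days, whereas even one day with males can keep them producing embryos as the egg-laying system ages. Retained eggs then hatch and kill the mother, which fits the large broods, the timing and the bodies on the lawn. Losing half is plausible, though the rate varies between labs.

To confirm it, examine fresh bodies at high magnification for larvae moving inside. Gut or gonad protruding through the vulva indicates rupture, the next most likely cause. Shrunken but intact animals without larvae suggest mating-induced demise, and those should count as deaths, since censoring them removes the effect being measured.

For the repeat, keep the conditions and start two to two and a half times as many successfully mated animals, about 180 to 200 for 80 scorable deaths. Failed matings and other losses can mean setting up 300 or so, so check this against your first run's counts. Confirm mating by the presence of plentiful male progeny. Transfer both arms daily until the mated animals finish laying, and keep the lawns generous, because food shortage promotes egg retention. Inspect daily from about day 4 to day 12, since larvae soon consume the body and obscure the cause. If rupture is common, use only one or two males per hermaphrodite and shorten mating to a few hours, accepting that some will run short of sperm.

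Set the scoring rules beforehand, and record bagging, rupture and disappearance separately with their dates. Extra animals restore power but do not remove bias, as those that bag may be the frailest. Report the bagging frequency in each arm, and analyze survival both with those animals censored on the day of the event and with them counted as deaths.

If the losses remain unworkable, use males that copulate but cannot sire progeny, or male-conditioned plates if pheromones are the interest, accepting that each tests only part of the effect of mating. Giving both arms about 50 µM FUdR after mating prevents hatching, but it is a last resort because it disturbs the germline and can alter the response to males.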